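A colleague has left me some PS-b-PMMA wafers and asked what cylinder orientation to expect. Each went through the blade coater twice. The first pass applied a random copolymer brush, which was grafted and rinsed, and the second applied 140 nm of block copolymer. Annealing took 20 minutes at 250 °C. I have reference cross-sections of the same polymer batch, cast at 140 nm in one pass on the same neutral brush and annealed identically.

Two trips through the coater make me pause over what each one deposited. When both lay down block copolymer and the first coat survives, the layers can apparently order separately before their boundary heals. In that case I would predict from a film as thin as one coat and think about how the layers join, since a thick reference could give the wrong orientation.

Here the first pass only made the neutral surface. A grafted random copolymer does not form microdomains of its own, and the reference films sit on that same brush. All 140 nm of block copolymer arrived together, so there is no boundary between two ordering layers.

I can therefore use the reference cross-sections directly and predict the orientation they show. I will confirm the thickness by ellipsometry, check the annealing record, and image one cleaved wafer as ordinary quality control. There is no reason to prepare half-thickness films or a series of quenched stacks. My note to my colleague will describe these as standard single-coat films.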